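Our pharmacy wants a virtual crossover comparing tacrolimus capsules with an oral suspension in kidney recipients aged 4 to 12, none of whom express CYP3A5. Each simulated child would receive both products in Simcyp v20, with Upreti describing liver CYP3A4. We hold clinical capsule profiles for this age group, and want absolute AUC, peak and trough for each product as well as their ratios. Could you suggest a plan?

Settle the intestinal CYP3A4 curve before simulating either product. Picking Upreti for the liver in v20 gives every child an adult level of gut enzyme, and oral tacrolimus AUC in young kidney recipients then comes out about twice too high. Having each child act as their own control will not correct those absolute exposures.

First, enter the liver's Upreti ontogeny parameters for the gut as well. That takes away most of the AUC bias, including its dependence on age.

Next, simulate the capsule arm with that setting and with the flat default, changing nothing else. Findings vary from lab to lab, so compare each run's AUC, peak and trough with your clinical profiles across the age range.

Tell the pharmacy that the correction is partial. Peaks typically remain around 40% high, while troughs fall about a fifth below observed values, which matters if they will use troughs to set doses.

Begin the crossover work with Upreti in both organs, and carry the gut curve you have checked into both arms.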